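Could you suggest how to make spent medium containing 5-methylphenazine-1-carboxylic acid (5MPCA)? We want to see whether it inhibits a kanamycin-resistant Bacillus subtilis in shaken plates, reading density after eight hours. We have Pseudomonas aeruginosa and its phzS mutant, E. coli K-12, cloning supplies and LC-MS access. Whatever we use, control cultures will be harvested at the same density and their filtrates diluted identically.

Exhausted nutrients are the usual objection to spent medium, but your matched filtrates account for those. The harder matter is that you want a compound from the middle of a pathway. Disabling the enzyme that consumes such a compound looks sufficient, yet it doesn't ensure that any collects outside the cells.

PhzS turns 5MPCA into pyocyanin, which makes your mutant tempting. Its overnight supernatant can nevertheless hold almost no 5MPCA, and nobody knows why. You could then dismiss an active compound, or credit it with another secretion's effect. Labs differ on this, so measure what your source makes.

I would express phzA-G, phzM and a phzS frameshifted at nucleotide 998 constitutively in K-12, from a low- to medium-copy plasmid. Grow it overnight in LB, shaking at 30 °C, with kanamycin selection, since yield drops without antibiotic. Spin, filter at 0.22 µm, and confirm m/z 239.0815 by positive-mode LC-MS against an empty-vector control. After testing what dithiothreitol alone does to your Bacillus, add it to 5 mM in every filtrate just before use to increase activity, and dilute twofold from undiluted.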